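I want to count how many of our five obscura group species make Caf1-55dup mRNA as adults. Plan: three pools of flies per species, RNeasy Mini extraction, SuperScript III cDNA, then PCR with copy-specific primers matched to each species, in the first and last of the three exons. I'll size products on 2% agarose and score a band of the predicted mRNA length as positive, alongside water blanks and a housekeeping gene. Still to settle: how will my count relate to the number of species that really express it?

The target begins as nuclear pre-mRNA, loses two introns and becomes mature message. RNeasy retains RNA of this length, along with some unspliced transcript and genomic DNA. Both contaminants can reach the PCR and amplify, but primers in the first and last exons make their products longer by both introns. Even short Drosophila introns, roughly 60 bases each, add about 120 bases, which a 2% gel readily resolves. A single retained intron should also be distinguishable. DNA could mimic the spliced band only if there were an additional intronless copy matching both primers, and nothing here suggests one.

Message could also be lost through degradation, incomplete reverse transcription or dilution of a tissue-restricted transcript in whole flies. The housekeeping gene reveals gross losses, and endpoint PCR is sensitive enough that only very rare transcripts should escape, provided the pools include both sexes. At amplification, species-matched, copy-specific primers limit both mismatch failures and signal from the parental Caf1-55.

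The count should therefore equal the number of species making spliced Caf1-55dup mRNA at detectable levels as adults. A band of the predicted mRNA length is a valid positive even alongside a larger band, while the larger band alone is not scored.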